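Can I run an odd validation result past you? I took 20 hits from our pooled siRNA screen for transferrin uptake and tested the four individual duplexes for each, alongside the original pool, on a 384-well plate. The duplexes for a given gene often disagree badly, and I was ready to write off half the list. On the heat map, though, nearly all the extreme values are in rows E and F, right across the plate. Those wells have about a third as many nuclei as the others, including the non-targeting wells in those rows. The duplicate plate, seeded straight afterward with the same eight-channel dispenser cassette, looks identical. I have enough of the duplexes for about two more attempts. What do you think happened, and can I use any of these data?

Most likely one channel of the dispenser cassette underdelivered cells. On a 384-well plate, each of the eight tips normally fills two adjacent rows, so E and F share the third. The sparse non-targeting wells and identical duplicate fit a partial clog or worn tubing. Cell density affects both transferrin uptake and transfection, which could make duplexes appear to disagree.

You can use the other 14 rows, provided their counts and controls look normal. Exclude E and F from both plates, renormalize to the remaining non-targeting wells, and rescore. I wouldn't correct those rows mathematically, because the cells grew under different conditions. Call a gene supported if at least two duplexes reproduce the pool's effect, and unresolved if missing wells could change the verdict. Some disagreement will remain, as is normal for siRNAs.

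Before using more duplexes, dispense from each tip into a weighed tube. Flush or clean the third if it's low, and replace the cassette if that doesn't fix it. Then seed a cells-only plate, keeping the suspension mixed and free of clumps, and check that nuclear counts are even. A multichannel pipette is a fine fallback for two plates.

Use one attempt to repeat the unresolved genes with all four duplexes and the pool, scattering duplexes and controls across rows. That leaves one in reserve.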